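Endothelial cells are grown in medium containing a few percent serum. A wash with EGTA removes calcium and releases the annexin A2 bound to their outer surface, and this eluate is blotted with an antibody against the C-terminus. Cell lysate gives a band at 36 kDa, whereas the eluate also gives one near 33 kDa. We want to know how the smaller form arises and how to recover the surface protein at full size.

Start from what the antibody sees: any molecule retaining its C-terminus. Losing about 3 kDa from the N-terminus gives a 33 kDa band, whichever enzyme cuts.

Two activities can do this. One is plasmin, whose formation annexin A2 promotes. The other is chymotrypsin-like, probably comes from serum, and can make most of the fragment. Their inferred sites lie five residues apart, roughly 0.5 kDa, so the products run together:

33 kDa signal = plasmin product + chymotrypsin-like product.

Blocking one enzyme leaves intact substrate for the other, so the band can persist even when an inhibitor works. Both terms must therefore be removed.

Include 30 µM fresh chymostatin and 0.66 µM α2-antiplasmin from the start of an incubation lasting up to 24 hours. Run parallel wells with neither inhibitor and with each alone, then elute and resolve 30–36 kDa well. A shifted or sharpened fragment suggests a second enzyme is still cutting, while protection leaves only faint signal below 36 kDa. The evidence is qualitative and from one endothelial line, so let these controls decide for your cells.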